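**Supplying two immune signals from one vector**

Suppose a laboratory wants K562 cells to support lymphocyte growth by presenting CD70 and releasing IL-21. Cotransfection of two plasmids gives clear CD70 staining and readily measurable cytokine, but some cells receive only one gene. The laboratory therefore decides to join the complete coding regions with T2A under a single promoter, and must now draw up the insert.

The design should begin with membrane topology. CD70 is a type II protein, with its N-terminus inside the cell, and by default it belongs ahead of a secreted partner. Placing it last would spare its extracellular C-terminus the 2A remnant, but risks a much greater loss: surface display can all but disappear while secretion continues normally.

Assemble the Kozak sequence, CD70 without its stop codon, T2A, and IL-21 with its signal peptide and stop codon. CD70 retains its signal anchor and receives no added signal peptide.

Because this default rests only on 4-1BBL and IL-12 in a single cell line, a new pair should be built both ways. Compare each with cotransfected plasmids at equal total DNA mass. After roughly 48 hours, assess intact cells by flow cytometry and supernatants by ELISA, rejecting any arrangement that loses a product.

Finally, measure activity in lymphocyte co-culture, and immunoblot for uncleaved protein if it is low. The remnant may reduce potency, but a modest co-culture response alone does not disqualify a well-expressed vector.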